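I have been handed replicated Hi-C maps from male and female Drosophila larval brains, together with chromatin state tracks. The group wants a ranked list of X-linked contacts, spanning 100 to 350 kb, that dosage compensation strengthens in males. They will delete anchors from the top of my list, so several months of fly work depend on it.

These counts come from ligations between nearby pieces of DNA. In females, each X lies against its homolog, which both contributes ligations and constrains folding. The male X has no partner. Simulations predict that such a fibre makes relatively more distant contacts even with unchanged chromatin states, apparently because it bends more freely. A plain male-to-female ratio could fill my list with these contacts. Subtracting inter-homolog reads would not help, since the remainder still comes from paired chromosomes.

I therefore need a background that includes refolding.

1. I will thin raw cis counts to equal coverage and balance each chromosome at 25 kb, dropping the first two diagonals.
2. I will fit log P = a + b log s to the median signal over 50–375 kb, checking linearity. The female X and the autosomes will show how much paired slopes vary.
3. I will model the X as a self-avoiding, semiflexible chain of state-labelled 10 kb beads, with 105 nm diameter, 1.5 kT bending rigidity, −0.1 kT same-state energy and 0.009 bp/nm³ density.
4. In one condition, I will start homologs together and tether all active, 75% of Polycomb and 50% of other beads. In the other, I will start them apart, untethered, and rerun the dynamics with everything else fixed.
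5. From a few hundred trajectories, I will count contacts within 160 nm and fit the same slopes. I will split real and simulated curves by state, since a shift that includes inactive chromatin is consistent with lost pairing.
6. I will divide each contact by its own sex's X background at that distance and state, then rank the male excesses that survive both replication and a second normalization.

That ranking also removes any broad effect of compensation, so I will report the overall shift beside the simulated one. The pairing prediction rests on one model, which only partly explains the scattered strong contacts of the male X. Before anyone deletes anchors, I will suggest checking whether the leading contacts weaken when compensation is depleted.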